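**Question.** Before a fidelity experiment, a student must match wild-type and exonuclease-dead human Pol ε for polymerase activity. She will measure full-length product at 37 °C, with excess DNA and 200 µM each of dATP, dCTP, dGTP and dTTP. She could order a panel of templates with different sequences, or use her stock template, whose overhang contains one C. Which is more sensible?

**Model answer.** Comparing two enzymes on one sequence can mislead when the signal depends on a particular mistake, because a mistake that avoids removal conceals any difference in editing. With dGTP withheld, wild-type Pol ε can cross C about as well as exonuclease-dead enzyme, usually by adding A. Not every lab sees this, so her later omission assay should check it and look for proofreading at a single A, G or T.

That effect needs the correct nucleotide to be missing. Her present mixture contains dGTP, so both enzymes will pair G with C, and full-length product will report ordinary synthesis.

She should use the stock template. She need only titrate each enzyme, measure extension while plenty of primer remains, and choose amounts that give equal rates.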